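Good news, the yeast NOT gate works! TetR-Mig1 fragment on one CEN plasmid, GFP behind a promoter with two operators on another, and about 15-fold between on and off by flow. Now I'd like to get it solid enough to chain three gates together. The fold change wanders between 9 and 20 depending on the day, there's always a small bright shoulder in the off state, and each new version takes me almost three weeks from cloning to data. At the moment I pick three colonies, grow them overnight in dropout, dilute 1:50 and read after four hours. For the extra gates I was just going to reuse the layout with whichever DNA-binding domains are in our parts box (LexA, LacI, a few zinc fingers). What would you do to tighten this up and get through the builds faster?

I'd integrate everything at single copy. CEN plasmids get lost and vary in number, and cells that lose the repressor probably make your bright shoulder.

1. Put the repressor and reporter at separate defined loci. For a quick check first, add a constitutive red marker to the repressor plasmid. A shoulder lacking red means plasmid loss, while a red one suggests doublets or weak repression, needing tighter gating or more repressor.
2. Standardise growth. Four hours from saturation leaves old GFP and uneven recovery, so grow for 12 to 16 hours below OD 0.8, with fresh inducer if used.
3. Run blank and constitutive GFP strains daily, subtract autofluorescence and fix the cytometer settings. A noisy off value alone could explain 9 versus 20.
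4. Build by Golden Gate from prevalidated parts into integration vectors, making 8 to 12 variants at once and sequencing while you transform. Ten days per round is realistic.
5. Measure each gate's full response curve and test every repressor against every promoter. Each output must span the next gate's switching range, which 15-fold alone doesn't guarantee.

Try LexA first, then LacI, and leave the zinc fingers for last. Zif268 can give mixed on and off cells with a Mig1 fragment, and stall growth when fused directly to Tup1, probably because its nine-base site also occurs near host genes. Longer arrays may be fine, but check each new fusion's growth and flow histogram beside your TetR gate before chaining it. Mig1 is glucose regulated, so hold glucose constant and compare Mxi1. If levels won't match, dCas9-Mxi1 with a guide per gate is a proven way to layer gates.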